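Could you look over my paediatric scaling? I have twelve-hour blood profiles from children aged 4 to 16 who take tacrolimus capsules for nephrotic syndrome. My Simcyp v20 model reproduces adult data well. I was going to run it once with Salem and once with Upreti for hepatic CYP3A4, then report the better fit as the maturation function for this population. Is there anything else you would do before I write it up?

Yes, I would expand that to six runs, because your two would differ in the intestine as well. Salem is supplied with maturing gut CYP3A4, and Upreti with no gut ontogeny. Tacrolimus loses around 80% of absorbed drug there, so insufficient gut activity could inflate AUC roughly twofold and wrongly discredit a liver profile.

Write down the intestinal settings after selecting each profile. Then run each liver with three explicitly entered gut curves: maturing, flat and Upreti, copying its hepatic parameters for the last. Leave CYP3A5 ontogeny fixed. Export both organs' abundances, Fg and clearance by age to confirm the changes.

For AUC, Cmax and trough, take FE = predicted/observed. Look for a low 10^mean(|log10 FE|), ideally 1.25 or less, and little slope of FE against age. If the winning liver changes with the gut curve, say that your oral data cannot identify hepatic maturation.

Upreti in both organs is worth trying, but support is limited and labs disagree. Check your troughs especially, as it may predict them too low.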